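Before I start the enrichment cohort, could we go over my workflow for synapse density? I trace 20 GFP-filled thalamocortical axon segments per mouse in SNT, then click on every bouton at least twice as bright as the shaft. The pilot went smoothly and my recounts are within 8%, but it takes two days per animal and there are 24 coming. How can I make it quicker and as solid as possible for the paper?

Your counting is repeatable, but it measures bouton density. Bright swellings can hold only mitochondria, while synapses between swellings get missed. These errors may be small in your axons, but they can differ between thalamic pathways and perhaps between methods, so avoid borrowing a correction factor. I would validate your counts on pilot tissue, then automate the clicking.

- Stain sections from about three mice for VGLUT2 and Homer1. Score roughly 100 boutons each for VGLUT2 with apposed Homer1, check the intervening shafts, and rotate one channel to estimate chance overlap. Repeat in both housing groups, since enrichment could change bouton size and therefore detection. To estimate presynaptic site density, multiply bouton density by the fraction confirmed, then divide by the fraction of all sites your clicks caught.
- Keep SNT's semi-automated tracing, export intensity profiles, and script peak detection at twice the background-subtracted local shaft median, starting with a 1 µm minimum separation. Tune it against your manual counts, lock the settings, and review overlays.
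- Sample systematically within one area and layer, with fixed settings and no saturated boutons.
- Code the filenames, mix groups across batches, and analyse by mouse or with a mixed model. Check that the result holds at thresholds of 1.5 and 2.5.

If tracing remains the bottleneck, subsample your pilot to see whether 10 to 15 segments give nearly the same precision. If you skip the staining, the workflow is still publishable as putative bouton density, with a sensitivity range stating your assumptions for both errors. Either way, counts per length will miss any overall growth of the arbor.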